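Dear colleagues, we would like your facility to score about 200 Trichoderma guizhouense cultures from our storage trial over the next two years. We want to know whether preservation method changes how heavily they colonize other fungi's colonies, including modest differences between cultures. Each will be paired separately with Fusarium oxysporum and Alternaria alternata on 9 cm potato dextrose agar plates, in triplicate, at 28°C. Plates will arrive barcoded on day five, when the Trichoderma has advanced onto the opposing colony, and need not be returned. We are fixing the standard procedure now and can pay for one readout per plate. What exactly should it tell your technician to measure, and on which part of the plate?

By day five the Trichoderma has crossed the agar, met its opponent and begun growing over and into it. We could cheaply photograph how far it has advanced, but two cultures can cover the same area with very different amounts of mycelium. Since the question is how heavily they colonize, distance or coverage would miss part of the difference, and an overgrowth grade would be coarser still.

Could we score greenness instead? That mostly reports conidiation, which storage might alter independently of colonization. It also misses colourless hyphae within the other colony, and looks different against pale Fusarium and dark Alternaria. Plating a homogenate would likewise mostly count spores. Because the plates needn't go back, we can destroy them and measure Trichoderma DNA, which includes the hidden growth. Spores still contribute, but hyphae now count too.

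What we cut out then matters. A plug at the contact line could be heavily colonized in every culture, while one further back could hit or miss a patchy front. Taking the whole opposing colony, with its outline traced from underneath, avoids that lottery. We must leave out the Trichoderma's own territory, which would swamp the signal, and keep the agar, because scraping would discard embedded hyphae.

After homogenization, a fixed fraction represents the whole piece. Dividing by the opponent's DNA is tempting, but that DNA may be degraded during attack, so the ratio would mix killing with colonization. Excised area is a steadier denominator. Agar and Alternaria pigments can reduce recovery or inhibit amplification, and over two years that variation could rival the modest effects we want.

We should specify Trichoderma-specific qPCR of a single-copy gene, reported as copies per square centimetre of opposing colony. On arrival, excise that entire colony, including overgrown parts and underlying agar but excluding Trichoderma's own side, then freeze and homogenize it. Add a fixed recovery spike before extraction, and use one aliquoted DNA standard throughout. We are fairly confident this captures colonization intensity better than visual scoring.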